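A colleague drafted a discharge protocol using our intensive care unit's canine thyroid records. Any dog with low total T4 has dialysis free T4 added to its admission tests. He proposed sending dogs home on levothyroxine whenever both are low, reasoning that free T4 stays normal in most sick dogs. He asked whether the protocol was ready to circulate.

This rule risks treating euthyroid dogs for life. His reassurance comes from all sick dogs, including those with normal total T4. Among sick euthyroid dogs with low total T4, anywhere from 41% to 97% may have normal free T4, so over half could qualify for treatment. The evidence is limited and inconsistent, and measurement conditions matter, so he should check our laboratory's figures for that subgroup. Replace automatic prescribing with repeat testing after recovery, two to four weeks after discharge, because two low results during illness do not establish hypothyroidism.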